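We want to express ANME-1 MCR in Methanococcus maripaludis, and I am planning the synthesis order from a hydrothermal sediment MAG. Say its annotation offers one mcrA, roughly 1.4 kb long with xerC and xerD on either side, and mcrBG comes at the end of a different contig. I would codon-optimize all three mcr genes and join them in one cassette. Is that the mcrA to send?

First align the raw DNA downstream of mcrBG against a complete, roughly 1.7 kb mcrA. Several ANME-1 MAGs like yours hold an extra fragment there, which gene callers seem to miss because the contig cuts it off. Ordering from the annotation risks pairing mcrBG with a truncated gene from elsewhere.

Map your short gene to the same reference. If it overlaps the fragment despite having different neighbors, the fragment is most plausibly the start of the operon's full-length copy. Leave the 1.4 kb gene off the order, recover the gene adjoining mcrBG by PCR or long reads, and synthesize that.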